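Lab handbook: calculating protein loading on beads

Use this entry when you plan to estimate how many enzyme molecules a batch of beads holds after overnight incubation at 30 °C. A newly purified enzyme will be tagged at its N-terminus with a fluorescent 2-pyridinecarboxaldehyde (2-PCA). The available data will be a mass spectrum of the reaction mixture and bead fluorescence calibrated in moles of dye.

Most people would equate dye with enzyme. However, extra 2-PCA labels survive dialysis on the lysine-free cytochrome CjX183-D. Should your enzyme behave similarly, those extras would inflate its apparent loading.

1. Dialyze an aliquot for 24 hours at 4 °C, because some extras wash out, as on myoglobin.
2. Count labels by intact mass spectrometry to expose persistent extras.
3. Recount after overnight dialysis at 30 °C, because lost dye lowers apparent loading.
4. Screen other reagents if extras survived step 1 or little label remains. Otherwise, calculate loading as moles of dye divided by the final labeled fraction.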